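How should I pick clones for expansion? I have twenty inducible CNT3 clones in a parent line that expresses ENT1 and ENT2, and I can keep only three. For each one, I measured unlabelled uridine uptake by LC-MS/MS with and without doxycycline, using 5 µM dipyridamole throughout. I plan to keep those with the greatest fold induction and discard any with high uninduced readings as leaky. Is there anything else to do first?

Don't discard any yet. Dipyridamole can inflate uninduced uridine readings severalfold, so a tight clone could look leaky. Trapping of endogenous uridine is the suspected, unproven cause. Retest a few clones with no inhibitor, 50 nM NBMPR and 5 µM dipyridamole, each with substrate-free blanks. Blanks that rise with inhibitor suggest retention. Pick the condition with the best induced/uninduced ratio, probably NBMPR, and rank all twenty under it without subtracting blanks, which destabilises ratios. Compare again if you switch substrate, as dipyridamole can suit gemcitabine well.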